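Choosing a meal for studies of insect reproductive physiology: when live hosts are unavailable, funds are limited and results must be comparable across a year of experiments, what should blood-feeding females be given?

I'd use an artificial meal based on bovine serum albumin (BSA), assuming you work with Aedes. Buying one lot of dry ingredients for the year avoids the donor and storage variation of blood, and small feeders keep the cost low.

Start with 150 to 200 mg/ml BSA in bicarbonate-buffered saline near pH 7.4, adding 1 to 3 mM ATP just before feeding to trigger engorgement. The published SkitoSnack recipe also includes haemoglobin, egg yolk and glucose, and is the better version for long-term rearing. Offer it at 37 °C through stretched Parafilm for 30 minutes, after withholding sugar overnight. Keep the ATP in frozen single-use aliquots.

Defibrinated sheep, rabbit or cattle blood is better if you study haem, digestion or natural fecundity, or if your species does poorly on artificial meals, as Anopheles can. Stick to one host species and supplier, refrigerate it, use it within about two weeks and record each lot. Abattoir blood is cheaper but more variable, and may carry drug residues. If you measure gene expression responses to blood, include a meal whose serum or plasma hasn't been heat-inactivated, since heating can alter the early expression of egg development genes, at least in Aedes albopictus.

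Before committing, compare engorgement, eggs per female and hatch rate against fresh blood, using about 30 females per meal. Throughout the year, keep only fully engorged females of the same age, standardise larval density and measure wing length, because body size strongly affects egg number.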